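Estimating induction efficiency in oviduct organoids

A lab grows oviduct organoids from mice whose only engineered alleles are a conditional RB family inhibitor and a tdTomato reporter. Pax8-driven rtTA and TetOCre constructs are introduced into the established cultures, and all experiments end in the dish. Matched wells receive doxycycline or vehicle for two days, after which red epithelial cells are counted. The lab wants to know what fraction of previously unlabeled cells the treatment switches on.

Cre first enters these cells after they have left the mouse. In animals that inherit Pax8rtTA;TetOCre, thymic epithelium can recombine unprompted while the oviduct stays negative, and RB family inhibition can then produce a lethally large thymus. Such animals call for sampling untreated thymus and any other tissue the mutation could harm. Here the donors have no Cre and there are no recipients, so the ordinary comparison of treated and vehicle wells is sufficient.

Let u be the red fraction in vehicle wells. Because recombination cannot be undone, treated wells contain that same background, leaving a fraction 1 − u available to respond. If doxycycline converts a proportion e of those cells, the red fraction after treatment is

t = u + e(1 − u).

Rearranging gives

e = (t − u) / (1 − u).

This assumes that labeled and unlabeled cells expand similarly before counting, so keep the interval short, since RB inhibition can favor recombined cells. Calculate e for each independent culture, report u beside it, and proceed with the organoid experiments.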